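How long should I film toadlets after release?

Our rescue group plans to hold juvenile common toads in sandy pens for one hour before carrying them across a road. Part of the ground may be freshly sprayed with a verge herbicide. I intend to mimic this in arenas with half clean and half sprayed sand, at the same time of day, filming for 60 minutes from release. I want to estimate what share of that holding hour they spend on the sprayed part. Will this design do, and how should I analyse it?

Yes, it will. Short recordings become a problem when someone uses them to decide whether a product is avoided at all. Juvenile common toads spend around half of their first hour on some freshly sprayed products that they clearly avoid over 24 hours, so that question needs a full day. Your animals leave the pen after an hour, which makes that hour the very thing you need to measure.

1. Run arenas with clean sand on both sides to check for side bias. A 20 cm arena with a 2.5 cm unscored strip along the boundary is a workable layout.

2. Prepare the test arenas with one freshly sprayed half, and release one toad into each in a consistent way.

3. Start recording at release and track the whole 60 minutes. Keep animals that sit still on one side in the dataset, since sitting on sprayed sand is part of the contact you want to estimate.

4. Total each animal's time on the two sides and calculate 100 × treated time / (treated time + clean time). State that this percentage leaves out time in the boundary strip.

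5. Report the group mean with a confidence interval, treating each toad as one observation. Show the individual values too, because animals vary widely.

6. If you also want to know whether the split departs from even, compare the values with 50% using a Wilcoxon signed-rank test. Control the false discovery rate if you add more products.

7. Name the window in your conclusion. If occupancy is near half, say that the toads spent about half their scored time on sprayed sand and that no avoidance was detected in the first hour after release.

Whatever they might do later that night cannot change their contact during the holding period. Go ahead with the one-hour recordings.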